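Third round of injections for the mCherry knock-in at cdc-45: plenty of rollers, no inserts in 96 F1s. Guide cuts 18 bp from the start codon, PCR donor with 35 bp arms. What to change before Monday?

My best bet is the 18 bp gap, since insertion with short arms falls off steeply beyond about 10 bp from the cut. Order a closer guide if there is one. Otherwise, order new donor primers so that one 35 bp arm starts beyond the cut and the other beyond the insertion site, and silently recode the stretch between them so repair can't finish without the tag. Disrupt the PAM or seed too, or successful edits may be recut. If the cut is upstream of the ATG, keep changes minimal and spare the splice acceptor.

The next suspect is a weak guide, because rol-6 or dpy-10 rollers say nothing about cutting at cdc-45. You can check before Monday by sequencing across the site in 10 to 20 leftover F1 lysates. Mixed traces starting at the cut point to a repair problem, while uniformly clean ones mean I'd replace the guide. Rescreen all 96 with one primer inside mCherry and one outside the arm as well, since the short wild-type product can outcompete the insert and the fluorescence may be too dim to spot.

For the injections, use purified donor at about 25 ng/µl and melt it first by heating to 95°C and cooling to 4°C, which often improves insertion considerably. Preassemble Cas9 (about 250 ng/µl final) with a slight molar excess of guide for 15 minutes at 37°C before adding any DNA. Inject 20 to 30 animals and screen the two or three broods with the most rollers, including their non-rolling siblings, which often carry the insert.

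If that fails with a guide that cuts, move to a plasmid donor with 500 to 700 bp arms and hygromycin selection. I wouldn't switch ends for fear of harming CDC-45 yet, as even a nonfunctional fusion should usually turn up in heterozygotes, but the C terminus is worth trying if it offers a much better guide.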